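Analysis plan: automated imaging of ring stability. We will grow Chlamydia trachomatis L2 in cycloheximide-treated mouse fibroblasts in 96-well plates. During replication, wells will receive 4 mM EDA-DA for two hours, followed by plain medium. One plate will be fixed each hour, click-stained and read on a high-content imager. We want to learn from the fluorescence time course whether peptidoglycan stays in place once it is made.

A level curve will not establish stability, because reusable label outlasts washing. Ring signal disappears within an hour of MreB inhibition and returns after drug removal without fresh probe, even against excess unlabeled D-Ala-D-Ala.

We will therefore chase matched wells for one hour with and without 125 µM MP265, exporting total intensity per inclusion. Additional inhibited wells will be washed and fixed after 30 and 60 minutes in plain medium, where rising signal reveals reusable label. Since the drug might itself provoke breakdown, we will report any drug-dependent decline as loss under MreB inhibition.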